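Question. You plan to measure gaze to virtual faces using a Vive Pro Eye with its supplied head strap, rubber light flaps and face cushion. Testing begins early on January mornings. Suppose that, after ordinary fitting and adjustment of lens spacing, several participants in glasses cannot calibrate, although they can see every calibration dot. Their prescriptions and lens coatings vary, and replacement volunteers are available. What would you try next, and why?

Model answer. The people who fail have brought an extra object into the instrument, and that object has bulk as well as optical properties. Anything inserted into a tight enclosure can move flexible parts into a sensor's light path. A user's report of seeing well tests only the path from display to eye.

The objects here are spectacle frames, and the movable parts are the flaps at the bottom of the headset. Frames tend to fold these against the lenses and cover the infrared illuminators, without always hiding the display. This is probably behind some such failures, and winter mornings also favour fog. Replacing the participants would discard people who may be trackable and wrongly put the blame on their lenses.

I would remove the headset, look at the flaps and check for condensation. I would let it warm until both the glasses and its own lenses stayed clear when worn. Then I would ease it back on with the flaps folded down, make sure that the frames had not lifted them, and recalibrate with glasses on.

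Glasses wearers generally calibrate when prepared like this, though the fraction of failures prevented is unknown. Their data remain less accurate and precise, so I would validate across the face positions. Only if careful refitting failed would I ask for their own contact lenses.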